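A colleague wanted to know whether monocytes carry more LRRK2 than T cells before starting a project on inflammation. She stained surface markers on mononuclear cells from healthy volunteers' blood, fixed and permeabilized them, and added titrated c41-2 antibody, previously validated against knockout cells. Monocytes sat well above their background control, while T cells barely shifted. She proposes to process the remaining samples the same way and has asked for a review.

Histograms like these arise when antibody enters a permeabilized cell and binds its target, adding fluorescence to a background of autofluorescence and nonspecific binding. A population shifts visibly only when it contains enough target to rise above that background.

This becomes a problem in wild-type mice. Their macrophages contain roughly a fifth of the human amount in culture, and their myeloid cells can overlap knockouts despite a good antibody. Mouse projects may therefore need BAC transgenics that overexpress normal Lrrk2.

Her cells came from people, however. Human monocytes have enough endogenous LRRK2 for ordinary intracellular staining, and hers already separate with a validated reagent. She should continue as proposed.

She should hold the antibody concentration and instrument settings constant, gate live single cells, and subtract each population's background median from its stained median. She can then compare monocytes with T cells within each donor. Her reading of higher monocyte signal is reasonable, with the T cells reported as having little or no detectable protein.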